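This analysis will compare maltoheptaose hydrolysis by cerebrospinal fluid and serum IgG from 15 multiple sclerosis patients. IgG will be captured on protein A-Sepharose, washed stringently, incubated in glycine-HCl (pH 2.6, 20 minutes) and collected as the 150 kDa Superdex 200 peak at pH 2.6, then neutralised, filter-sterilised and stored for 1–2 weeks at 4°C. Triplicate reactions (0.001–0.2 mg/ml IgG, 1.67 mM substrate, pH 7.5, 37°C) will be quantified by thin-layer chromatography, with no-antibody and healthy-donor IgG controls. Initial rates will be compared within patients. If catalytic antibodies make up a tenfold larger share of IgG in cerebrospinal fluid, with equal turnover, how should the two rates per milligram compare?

The rate per milligram equals the amount of catalytic antibody in that milligram multiplied by its turnover. Contaminating amylase could mimic this activity, but stringent washing and acid dissociation followed by gel filtration should separate that roughly 55 kDa enzyme from IgG, and the healthy-donor control checks for carryover. Both fluids receive the same acid exposure and storage, so proportional activity losses cancel within each patient. We will subtract the no-antibody background and use points where product rises linearly with time and IgG concentration. Normalising per milligram removes the effect of serum's much higher total IgG. With equal turnover, cerebrospinal fluid IgG should hydrolyse maltoheptaose about ten times faster per milligram than matched serum IgG.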